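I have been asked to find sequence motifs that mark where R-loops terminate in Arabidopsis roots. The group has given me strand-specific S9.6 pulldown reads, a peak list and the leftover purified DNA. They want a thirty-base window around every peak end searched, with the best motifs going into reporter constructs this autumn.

My windows need real junctions, because restriction-fragmented libraries would hand me the enzymes' recognition sites as motifs. I'll remake the library, first giving the DNA 5 U of mung bean nuclease per 100 µl overnight at 37 °C. That removes the displaced strand and cleaves junctions while largely preserving hybrids for pulldown. S1 would be a poor substitute, since its displaced edges and less faithful stranded signal would mislead the search. I'll center windows on read-start pileups. Fine precision is only lightly validated, so I'll test a synthetic junction before trusting motif positions.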